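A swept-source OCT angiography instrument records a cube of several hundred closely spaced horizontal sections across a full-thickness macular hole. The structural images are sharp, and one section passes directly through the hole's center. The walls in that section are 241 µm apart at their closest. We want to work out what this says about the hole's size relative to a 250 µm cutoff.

Model the waist as an ellipse with long diameter a and short diameter b. The minimum linear diameter is a. A central section at angle θ to the long axis measures

d = ab / √(b²cos²θ + a²sin²θ).

For an oval, d reaches a only at θ = 0, yet most holes point off-horizontal. Line spacing appears nowhere, so density cannot remove this shortfall. We must vary θ by taking about 24 centered radial sections, finding each one's narrowest gap, and keeping the largest. Until then, 241 µm is an approximate lower bound, and the hole may exceed 250 µm.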